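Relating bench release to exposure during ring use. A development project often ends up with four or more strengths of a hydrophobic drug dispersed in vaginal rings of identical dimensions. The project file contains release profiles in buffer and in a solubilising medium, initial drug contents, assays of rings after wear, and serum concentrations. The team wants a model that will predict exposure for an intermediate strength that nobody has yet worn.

These data arise from two processes in sequence: drug diffuses out of the polymer, and the surroundings carry it away. In a sink medium, diffusion sets the pace. In the body, about 0.5–0.75 mL of fluid can apparently saturate even while absorption continues. Above a threshold loading, delivery then levels off, and scaling from sink curves can overestimate it severalfold.

1. Overlay the buffer profiles. Overlap warns of a ceiling, although it may reflect only saturation of the closed vessel.
2. Calculate initial minus residual content for each worn ring. Look for similar losses at two loadings, far below sink release, with most drug retained. That establishes whether the plateau occurs during wear.
3. Describe each sink profile by P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A is the fast pool, and B = loading − P0 − A. Include samples from the first eight hours so that the burst is identifiable.
4. Hold these amounts constant and substitute α/(1 + γ) and β/(1 + γ). Adjust γ until release at removal equals the mean from step 2.
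5. Repeat for every loading. This step matters most, because only a factor that grows with loading can turn rising sink release into flat delivery.
6. Fit γ against loading, perhaps with a quadratic. The curve is empirical, so only interpolate.
7. Supply the slowed release rate to a population pharmacokinetic model with separate burst and sustained absorption rates and log-normal variability on γ. Fit serum levels and individual released amounts jointly so that both constrain delivery.
8. Omit one loading, refit, and predict it. Aim for errors within 10% for area under the curve and peak concentration.

Support for this approach is narrow, and peaks are less reliably predicted than total exposure. Recalibrate for any new drug, polymer or dimensions, and remember that loading matters again near depletion.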